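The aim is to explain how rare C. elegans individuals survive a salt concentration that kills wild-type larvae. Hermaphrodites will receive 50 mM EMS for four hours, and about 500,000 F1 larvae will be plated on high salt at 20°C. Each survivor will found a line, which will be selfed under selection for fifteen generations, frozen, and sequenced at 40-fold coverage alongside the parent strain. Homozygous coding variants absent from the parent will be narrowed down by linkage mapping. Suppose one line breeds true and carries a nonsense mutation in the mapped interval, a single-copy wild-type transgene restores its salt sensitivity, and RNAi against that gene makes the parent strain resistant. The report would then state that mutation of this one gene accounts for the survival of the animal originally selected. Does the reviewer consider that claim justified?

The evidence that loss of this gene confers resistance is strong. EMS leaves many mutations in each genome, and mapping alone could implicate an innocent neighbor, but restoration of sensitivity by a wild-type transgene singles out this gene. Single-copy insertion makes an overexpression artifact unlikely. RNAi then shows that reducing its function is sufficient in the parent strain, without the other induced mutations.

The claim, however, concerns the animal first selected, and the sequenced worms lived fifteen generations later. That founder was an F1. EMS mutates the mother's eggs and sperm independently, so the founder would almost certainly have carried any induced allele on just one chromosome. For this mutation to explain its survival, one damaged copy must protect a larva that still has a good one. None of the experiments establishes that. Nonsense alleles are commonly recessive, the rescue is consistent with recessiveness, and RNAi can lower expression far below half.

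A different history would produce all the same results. The founder carried many other heterozygous mutations, and two that weaken the same complex or pathway can together produce a phenotype that neither gives alone. Selection among 500,000 larvae could recover such a pair. Once selfing made the nonsense allele homozygous and sufficient, its partner would be dispensable, and would tend to be purged if its own homozygotes were dead or sterile. The final line would still breed true, map and be rescued. Sequencing at generation fifteen could miss the partner entirely, and the homozygous filter would discard it even if it lingered. How often this happens is unknown, and protection by one damaged copy remains possible.

The claim is therefore not justified, although the report can attribute the established line's resistance to this gene. Each founder's first descendants should be frozen and sequenced beside the parent, keeping heterozygous calls, including those in essential genes. The nonsense allele should also be recreated in a clean background and tested as a heterozygote at the original salt concentration. If it fails alone, combining it with candidates from the early stock will show whether a double heterozygote survives.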